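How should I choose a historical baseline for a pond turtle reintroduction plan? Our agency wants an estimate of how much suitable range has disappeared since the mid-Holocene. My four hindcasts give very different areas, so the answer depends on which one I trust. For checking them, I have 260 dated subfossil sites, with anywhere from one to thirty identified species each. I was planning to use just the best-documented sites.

Choose a model that stays ahead across several richness cutoffs. Fix thresholds using modern records, score all sites, then require one more species each round, up to five or ten, while enough presences and absences remain. Compare models within rounds, and report several baselines if the winner changes.

Don't count on your best sites improving discrimination. Rich sites, including turtle-free ones, may mostly occupy predicted-suitable habitat, so filtering can depress specificity, the true skill statistic and AUC while boosting sensitivity and precision. That tendency is provisional, so check where your discarded presences and absences fall.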